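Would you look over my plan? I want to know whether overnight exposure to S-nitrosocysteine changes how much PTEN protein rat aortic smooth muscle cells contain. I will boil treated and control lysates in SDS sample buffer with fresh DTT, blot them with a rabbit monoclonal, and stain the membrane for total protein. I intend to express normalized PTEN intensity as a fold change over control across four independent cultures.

Your analysis suits your question. Trouble arises when these lysates are run without reductant: at least one monoclonal then detects oxidized PTEN poorly, so the band fades although the protein remains, and the oxidized-to-total ratio reads low.

Your sample buffer contains DTT, which returns reversibly oxidized PTEN to the detectable reduced band, whatever the reason it was missed. You are also measuring abundance, with an independent loading reference, so no split-lysate comparison is needed. Keep the signal within the linear range, divide PTEN by total protein, and report fold change as planned.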